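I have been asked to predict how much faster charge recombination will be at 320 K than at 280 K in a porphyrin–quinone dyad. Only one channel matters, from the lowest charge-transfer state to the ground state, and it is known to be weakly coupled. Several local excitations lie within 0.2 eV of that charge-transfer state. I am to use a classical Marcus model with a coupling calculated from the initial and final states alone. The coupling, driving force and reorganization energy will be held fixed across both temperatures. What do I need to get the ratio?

Those nearby excitations make me pause. When a charge-transfer state has close neighbors, two-state and multistate fragment charge difference can give recombination couplings that differ by a factor of tens or more, even with the ground state far below. Labs have had mixed results on this, so for an absolute lifetime I would check this dyad with both schemes and then add a few states to see whether the multistate answer held.

But I have been asked for a ratio, for one channel, with the same coupling at both temperatures. I should write out the rate and see where the coupling goes:

k(T) = (2π/ħ)|V|²(4πλkBT)^(−1/2) exp[−Ea/(kBT)].

Here V is the coupling, λ is the reorganization energy, and the barrier is Ea = (ΔG + λ)²/(4λ), where ΔG is the free energy change for recombination. Dividing one rate by the other leaves

k(T₂)/k(T₁) = √(T₁/T₂) exp[(Ea/kB)(1/T₁ − 1/T₂)].

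The coupling has gone. If my value were fifty times too large, both rates would be 2,500 times too large and their ratio would be untouched. I do need the nonadiabatic expression to apply, but the channel is already known to be weakly coupled. There is also no second channel whose share of the decay would depend on the relative couplings.

First I will put ΔG and λ in electronvolts, keeping ΔG negative for downhill recombination. Next I will calculate Ea. Then I will insert T₁ = 280 K, T₂ = 320 K and kB = 8.617 × 10⁻⁵ eV/K, and record the ratio beside the energies that the model holds fixed.

Recalculating the coupling could not change that number. I will keep the two-state value and work out the ratio today.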